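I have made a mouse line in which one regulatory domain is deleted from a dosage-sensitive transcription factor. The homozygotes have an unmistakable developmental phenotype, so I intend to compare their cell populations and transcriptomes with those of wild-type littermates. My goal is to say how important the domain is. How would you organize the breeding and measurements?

Phenotypes like yours arise from both how well a protein works and how much is made. A deletion can impair function while raising abundance two- to threefold, leaving a striking defect that is nevertheless an underestimate.

Bring in a null allele straight away and mate its carriers with deletion carriers. Measure protein by intracellular flow at matched stages, targeting a region you kept. Divide each mutant's null-subtracted signal by wild type's null-subtracted signal. Lead with homozygotes or deletion-over-null mice, whichever comes nearer one. Only one factor underpins this advice, and if your protein is unchanged, homozygotes will do.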